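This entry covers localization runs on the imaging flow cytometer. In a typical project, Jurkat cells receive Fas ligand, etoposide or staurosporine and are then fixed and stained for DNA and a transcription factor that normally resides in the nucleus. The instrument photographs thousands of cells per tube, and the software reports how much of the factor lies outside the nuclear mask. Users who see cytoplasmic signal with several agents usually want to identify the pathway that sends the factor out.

1. Add a comparator to the panel before looking for a common pathway. Pick a soluble nuclear protein of similar size and resting distribution, preferably a paralog, or an unrelated protein if the paralog shares the suspected regulation. Dying cells can lose nuclear proteins indiscriminately, and collecting more events only measures that loss more precisely. Avoid histones and lamins, which can remain in leaky nuclei.

2. Acquire both proteins for every agent. This is the essential step, because the same factor can leave selectively with one drug and nonspecifically with another. Use the same cells, labeling method and harvest times, and include harvests before membranes rupture.

3. Calculate the cytoplasmic fraction of each protein as C/(C+N). C and N are the background-subtracted integrated intensities in the cytoplasmic and nuclear masks. Compare shifts with the spread among independent untreated cultures. Confirm by fractionating the endogenous proteins, since masks become unreliable as nuclei condense.

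4. Give each agent a separate verdict. Movement of the factor alone is selective relative to that comparator. Movement of both is not specific to the factor, and the whole shift may be nonspecific. Tubes without a comparator are reported as untested for specificity, even if a caspase inhibitor abolishes the shift, because preventing death can also prevent general release.

5. Pursue a pathway for the agents that give selective release. Test the components of any mixture singly, then use inhibitors and genetic perturbations. What the treatments have in common is not necessarily what moves the factor.

6. Assess function in its own experiment. Deplete the factor under each agent and rescue with a version confined to the cytoplasm, since a protein can act there however it arrived.

7. Keep the claim narrow. One comparator cannot establish the extent or cause of nonspecific release. Before writing that nuclei leak, test an inert nuclear reporter.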